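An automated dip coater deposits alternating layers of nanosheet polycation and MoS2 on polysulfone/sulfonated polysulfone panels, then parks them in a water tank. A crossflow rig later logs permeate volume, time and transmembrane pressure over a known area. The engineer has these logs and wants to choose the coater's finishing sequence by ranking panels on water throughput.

Permeability is P = volume/(area × time × pressure). If a fraction f of the coating detaches, parallel flows give approximately P = (1 − f)P(coated) + fP(bare). Since bare support passes more water, ranking by throughput rewards peeling, which never-dried coatings risk in the tank.

The finish must therefore minimize f while preserving the pores. Program 10 minutes at 60 °C before immersion, stopping short of dehydration, and accept roughly a fifth less permeability. Adhesion evidence is only visual, so check soaked panels for bare spots and sustained polyethylene glycol rejection.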